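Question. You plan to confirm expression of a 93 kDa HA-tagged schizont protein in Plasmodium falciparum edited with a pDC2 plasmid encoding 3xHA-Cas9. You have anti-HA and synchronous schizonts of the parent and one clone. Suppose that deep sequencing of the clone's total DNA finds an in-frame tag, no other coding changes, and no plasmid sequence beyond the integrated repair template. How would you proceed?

Model answer. Harvesting at the wrong stage is the usual worry, but both samples are schizonts, when this protein is made.

Identification by position is less secure wherever two detectable species can coincide. Certain intact lanthanide complexes, for example, look oxidized because both forms absorb X-rays at nearly the same energy. In edited parasites, lingering 3xHA-Cas9 can give a 168 kDa band and a presumed fragment near 95 kDa, which mimics expression because the parent lacks it.

That requires a retained Cas9 gene, however, and this clone has none, either episomal or integrated. The ordinary comparison is therefore sufficient. Load equal numbers of parent and clone schizonts, probe with anti-HA, and take a clone-specific band near 93 kDa as evidence of expression.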